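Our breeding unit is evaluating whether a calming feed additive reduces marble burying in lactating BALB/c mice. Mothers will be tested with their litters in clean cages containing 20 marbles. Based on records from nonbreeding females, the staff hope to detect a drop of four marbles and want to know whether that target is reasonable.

The litters will be in the test cages. The measurable drop equals the control mean minus the treated mean, and counts cannot be negative, so it cannot exceed the control mean. With pups, C57BL/6J mothers bury about one marble in familiar or new cages, making a drop of four impossible.

Therefore, raise the baseline by testing mothers alone, with pups warm and beyond hearing. BALB/c may differ, so pilot both conditions. The separated mean minus the pups-present mean approximates the available drop. Nonbreeding females supply neither that baseline nor a dependable treatment effect.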